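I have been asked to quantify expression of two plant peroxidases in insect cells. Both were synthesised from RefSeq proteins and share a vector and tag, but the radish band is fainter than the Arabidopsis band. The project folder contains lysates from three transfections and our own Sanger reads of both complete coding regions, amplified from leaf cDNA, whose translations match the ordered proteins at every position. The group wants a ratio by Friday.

These bands come at the end of a chain: someone sequences an organism, a database stores the translation, a supplier encodes it, and our cells make it. A mistake at the first link survives all the others. That is the trouble with RefSeq rhesus lymphocryptovirus gH, where a suspected assembly error near position 614 costs a cysteine and much of the expression without breaking the reading frame. I would worry about something similar if either peroxidase depended on one unconfirmed record, however alike they looked.

Our reads, though, came from the plants themselves. They are independent of the database, cover every residue and agree with what we ordered. The reference proteins are sound, and I can quantify as usual.

I will measure total protein, load equal amounts with twofold dilutions, and probe for the tag. Using only the linear range, I will divide each band by its lane's total protein signal and calculate the radish-to-Arabidopsis ratio for each transfection. I will report the average and spread as the expression difference in these cells.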